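A component believed gone may linger in amounts that still do the work. Biochemists meet this when they make sugar isomers with an interconverting enzyme, filter it out, and add a second enzyme. Several isomers can vanish although only one is its substrate, probably because traces of the first enzyme cross the filter and keep replenishing that one.

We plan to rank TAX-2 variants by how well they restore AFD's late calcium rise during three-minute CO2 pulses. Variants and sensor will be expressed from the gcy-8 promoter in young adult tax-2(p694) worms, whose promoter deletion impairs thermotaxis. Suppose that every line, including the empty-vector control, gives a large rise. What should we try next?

An add-back test assumes an empty background. Any activity already there raises the floor and is credited to the addition.

| Sugar assay | Worm assay |
|---|---|
| Filtration | Promoter deletion |
| Added enzyme | Added variant |
| Non-substrates seem accepted | Dead variants seem functional |

The match is in the logic only. AFD's late rise is enhanced in p694 and absent in the null tax-2(ot25), but whether residual expression explains this is unknown.

Move the test into ot25, imaging empty-vector p694 alongside. Score the late rise apart from the dip and removal spike, because neither allele abolishes the whole response. Unlike better filtration, this remedy affects the detector too: the null lowers gcy-8 activity, dimming the sensor and potentially limiting variant expression. Drive the variants from a promoter that doesn't depend on tax-2, genotype dim animals, measure each line's brightness, and use longer exposures with matching wild-type controls.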